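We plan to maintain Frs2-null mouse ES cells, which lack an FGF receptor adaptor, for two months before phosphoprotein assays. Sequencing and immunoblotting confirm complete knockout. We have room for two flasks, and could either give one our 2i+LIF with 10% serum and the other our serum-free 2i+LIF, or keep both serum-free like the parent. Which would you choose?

Residual protein is the common worry with a knockout, but your validation has dealt with it.

Putting both flasks in one defined medium stakes the whole stock on the idea that a signalling component is unnecessary because something below it is inhibited. A pathway diagram can't guarantee that over months, since the drug may leave some activity or miss a branch.

There is a warning close by. ES cells lacking FGF4 can grow severely more slowly in long-term serum-free 2i+LIF, although MEK is blocked. With the cause unknown, I can only suspect the same of your adaptor mutant. If it does happen, you could lose both flasks' usefulness together and wrongly blame the clone.

Take the first option, and plot cumulative doublings for each flask over the full two months. If they keep pace, serum-free culture is fine. If only the serum-free flask lags, treat the line as one treats Fgf4 nulls: maintain it in 2i+LIF plus 10% fetal bovine serum, and wash the serum out at least one day before the assays.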